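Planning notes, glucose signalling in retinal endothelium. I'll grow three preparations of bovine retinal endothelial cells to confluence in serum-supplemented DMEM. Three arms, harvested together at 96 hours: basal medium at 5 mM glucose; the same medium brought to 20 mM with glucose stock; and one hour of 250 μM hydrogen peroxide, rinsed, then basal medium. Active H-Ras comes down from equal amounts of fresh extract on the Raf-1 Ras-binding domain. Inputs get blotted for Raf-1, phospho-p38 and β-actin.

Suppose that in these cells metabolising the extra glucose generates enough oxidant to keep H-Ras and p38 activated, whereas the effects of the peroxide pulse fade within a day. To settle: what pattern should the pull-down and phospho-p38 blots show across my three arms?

The Raf-1 domain captures GTP-bound H-Ras, so both readouts report activity at harvest. The glucose stimulus is still present at 96 hours. The peroxide pulse ended 95 hours earlier, leaving about three days after its effects faded.

Could the added osmolarity be what activates p38? An extra 15 mM glucose adds about 15 mOsm/L to medium of roughly 300, a 5% rise. Strong osmotic activation usually takes something like 100 mOsm/L extra or more, and these cells have four days to adjust their volume. Any residual effect would be small and in the same direction as the oxidant signal, so the pattern stands.

Input β-actin should be even, and total Raf-1 need not change for the pathway to be active.

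Expected in all three preparations: the 5 mM arm gives low baseline bands for pulled-down H-Ras (21 kDa) and phospho-p38, the 20 mM arm gives stronger bands for both, and the peroxide arm looks like the 5 mM control.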